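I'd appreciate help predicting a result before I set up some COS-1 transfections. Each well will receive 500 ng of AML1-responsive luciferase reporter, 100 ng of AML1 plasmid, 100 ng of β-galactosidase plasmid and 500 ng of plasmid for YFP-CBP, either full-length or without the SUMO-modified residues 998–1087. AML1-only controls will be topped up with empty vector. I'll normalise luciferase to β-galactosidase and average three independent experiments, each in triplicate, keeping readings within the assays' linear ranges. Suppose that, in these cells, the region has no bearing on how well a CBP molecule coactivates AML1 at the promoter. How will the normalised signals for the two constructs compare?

In this assay, AML1 binds the reporter promoter and recruits CBP, which boosts transcription through its acetyltransferase activity and its contacts with the transcription machinery. Luciferase output therefore depends on how much CBP is available and how well each molecule works. Dividing by β-galactosidase corrects for differences in transfection and lysate recovery, although it does not correct for the amount of CBP protein.

You have supposed that the molecules work equally well, so the remaining question is whether the cells will contain similar amounts. The deletion removes 270 bp from a plasmid of roughly 12 kb, so 500 ng of the mutant contains only about 2% more copies, well within transfection scatter. Assuming a shared backbone, both constructs also have the same promoter, translation start and tag. The deletion would have to alter protein turnover substantially to separate them. That is possible, but it removes only 90 of about 2,440 residues from a largely disordered stretch, leaving the main folded domains intact, so similar levels are the reasonable expectation. Comparing YFP signals is an easy way to confirm this.

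The two normalised signals should therefore be about the same, with a mutant to full-length ratio near 1. Provided CBP is limiting in your cells, both will exceed the AML1-only control by a similar factor, and the small differences between them should show no consistent direction across your three experiments.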